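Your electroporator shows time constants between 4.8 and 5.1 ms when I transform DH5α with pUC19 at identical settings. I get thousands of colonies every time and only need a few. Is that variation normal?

Yes, that is normal, and there is nothing to change. With the common E. coli settings of 25 µF and 200 Ω, the theoretical time constant is 5 ms, so 4.8 to 5.1 ms is just what a clean, low-salt sample should give. Small differences in sample volume, temperature, residual salt and the cuvette itself move the reading a little from pulse to pulse. Thousands of colonies every time confirm that the instrument and cells are doing what you need.

The reading would only deserve attention if it fell below about 4 ms or the sample arced, especially with a drop in colony numbers. That usually means too much salt, and using less DNA solution, desalting it or giving the cells another wash normally fixes it.

Since you only need a few colonies, plate a tenth to a hundredth of your usual amount, or streak a loopful of the recovery culture. Well-separated colonies are easier to pick, and picking them after about 16 hours helps you avoid the satellites that appear around pUC19 transformants on ampicillin.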